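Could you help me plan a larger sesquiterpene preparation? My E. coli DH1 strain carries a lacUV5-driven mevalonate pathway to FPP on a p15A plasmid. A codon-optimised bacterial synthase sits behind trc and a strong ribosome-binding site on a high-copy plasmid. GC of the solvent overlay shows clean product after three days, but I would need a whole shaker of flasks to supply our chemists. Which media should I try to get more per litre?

Change the synthase promoter before you screen media. Despite good codons and a strong ribosome-binding site, trc may give too little enzyme. The FPP left over inhibits mevalonate kinase, so the shortage probably slows the upstream pathway too. Richer broth is unlikely to cure that.

1. Move the synthase alone to a T7 promoter on a ColE1-type plasmid, and leave your p15A plasmid as it is.
2. Switch to DH1(DE3), because your present host lacks T7 RNA polymerase.
3. Put the trc construct in that host too. Compare the two at several IPTG levels, sampling at 24, 48 and 72 hours.
4. Grow the winner in quarter-filled flasks of Terrific Broth with 4% glycerol and one-fifth volume of nonane, for 72 hours at 30°C after induction. These conditions are workable, though perhaps not optimal.
5. Dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes.

Titre could roughly triple, but some enzymes gain little and the evidence covers few synthases, so do not skip step 3.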